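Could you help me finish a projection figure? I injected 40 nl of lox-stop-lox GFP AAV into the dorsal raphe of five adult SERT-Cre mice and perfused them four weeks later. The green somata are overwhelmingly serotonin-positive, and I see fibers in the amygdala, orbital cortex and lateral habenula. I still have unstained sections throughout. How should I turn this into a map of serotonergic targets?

Shading every green region could put a false target in your figure. These vectors also express without Cre, so roughly 1–10% of labeled ascending axons can be non-serotonergic despite convincing somata, and they may cluster.

Stain your spare sections from all three regions for GFP, serotonin transporter (SERT) and serotonin. In high-resolution confocal stacks, accept an axon only if SERT or serotonin tracks it across consecutive planes. Shade only fields verified this way. Report colabeled length over total GFP axon length per region and mouse, listing GFP-only fibers as unconfirmed.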